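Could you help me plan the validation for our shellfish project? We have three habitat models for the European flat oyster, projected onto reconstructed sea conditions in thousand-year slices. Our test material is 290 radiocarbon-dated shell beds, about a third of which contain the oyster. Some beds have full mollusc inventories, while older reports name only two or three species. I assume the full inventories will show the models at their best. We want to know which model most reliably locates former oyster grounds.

A quick score from the full inventories could mistake a change in test locations for a change in model skill. If diverse beds, even those lacking oysters, lie mostly in waters predicted suitable, excluding sparse beds strips out easy correct absences together with missed occurrences. You could get worse specificity, AUC and true skill statistic (TSS), but better sensitivity and precision, from identical maps. I would therefore use the exclusions to see whether your choice of model is robust.

Begin by locking each suitability threshold using modern data. Let every bed count in all slices that its age range touches, and make sure none helped define a training range.

Next, split the beds into those with and without oysters. Within each group, compare the percentages of sparse and diverse beds predicted suitable. If diverse beds lead among absences, specificity will decrease. If they lead among presences, sensitivity will increase. This check matters because the evidence is thin and comes from land. Where richness and suitability are unrelated, cleaner absences might still help specificity.

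Then evaluate all 290 beds, and repeat with at least two species, at least three, and onward to about five or ten. Stop once either group becomes small. Record both counts and oyster prevalence each time.

For every run, obtain AUC and count true positives (TP), false positives (FP), false negatives (FN) and true negatives (TN). Sensitivity is TP/(TP+FN) and specificity is TN/(TN+FP). Add them and subtract one for TSS. Precision is TP/(TP+FP), Sørensen is 2TP/(2TP+FP+FN), and F2 is 5TP/(5TP+FP+4FN). Those last three can grow simply because prevalence grows.

Finally, order the models within each run and see whether that order persists. Lean on sensitivity, F2 and Sørensen, since a full inventory still cannot prove absence. An overly generous map can win on those, so also check its modern fit, its fossil TSS and AUC, and how it compares with predicting oysters at every bed.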